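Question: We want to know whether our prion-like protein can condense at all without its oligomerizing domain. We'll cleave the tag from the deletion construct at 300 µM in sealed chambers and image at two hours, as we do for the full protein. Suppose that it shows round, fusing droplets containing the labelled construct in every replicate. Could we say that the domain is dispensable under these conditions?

Best answer: You're testing a weakened construct on its parent's timetable, which often causes trouble because slow responders get classed as nonresponders. Some weak prion-like proteins show nothing for 10–12 hours after cleavage, even at concentrations that later separate. That is why comparing their thresholds calls for sealed incubations of 12 hours or more.

For that mistake to occur, though, there has to be a clear well that someone interprets as a failure. Your supposed result contains none. Any lag would already be over, and further waiting couldn't undo the fact that droplets had formed.

So yes, keep the two-hour reading. If it comes out that way, report that the protein condenses without its oligomerizing domain at 300 µM, and give the buffer, temperature and time.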